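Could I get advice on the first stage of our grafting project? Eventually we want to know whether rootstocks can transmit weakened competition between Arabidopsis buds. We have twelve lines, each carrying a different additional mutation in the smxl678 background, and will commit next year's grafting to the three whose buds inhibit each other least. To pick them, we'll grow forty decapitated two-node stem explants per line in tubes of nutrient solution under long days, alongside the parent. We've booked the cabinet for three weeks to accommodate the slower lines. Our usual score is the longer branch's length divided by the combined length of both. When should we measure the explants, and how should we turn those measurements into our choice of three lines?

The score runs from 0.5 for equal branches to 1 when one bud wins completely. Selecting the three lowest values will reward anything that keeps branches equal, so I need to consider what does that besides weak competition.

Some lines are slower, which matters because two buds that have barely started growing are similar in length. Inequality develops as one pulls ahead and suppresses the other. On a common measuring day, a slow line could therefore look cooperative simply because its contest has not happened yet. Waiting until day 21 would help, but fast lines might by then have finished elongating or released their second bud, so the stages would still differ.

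Could a released second bud be told apart from one that was never inhibited? Suppose a leader reaches 25 mm while its partner sits at 2 mm, scoring about 0.93. If the leader then stops and the partner grows to 22 mm, the score falls to 0.53. That explant looks ideal, although its second bud stayed suppressed for as long as the first was growing.

Nothing given tells me which lines will do this, or at what age or length. Each mutation could alter when growth ends as well as when it starts, so the evidence has to come from each explant's history. Weak inhibition should show as one bud elongating rapidly while the other is doing the same.

I would record both lengths every day through the booking and classify each explant as growing both buds together, one after the other, only one, or neither. Take the three lines with the highest proportion of simultaneous growth among active explants, using the parent as the reference and giving no credit for late catch-up. As one check, confirm on the curves that the rate used to call a bud active separates slow creep from rapid elongation. I am confident in this criterion, though the third choice may be close.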